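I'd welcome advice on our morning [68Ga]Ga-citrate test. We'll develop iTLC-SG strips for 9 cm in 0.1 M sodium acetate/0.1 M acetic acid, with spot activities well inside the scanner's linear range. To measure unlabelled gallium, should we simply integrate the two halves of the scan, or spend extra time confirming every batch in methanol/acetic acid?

Detector saturation is the usual fear with fresh batches, but your activities exclude it. More to the point, you'd be calling a whole region product, which inflates purity if something else migrates into it. People measuring fluorescently labelled DNA meet this when dye impurities settle at the DNA's position on a gel.

The gallium version arises on cellulose paper, where acetate buffer can carry part of the free metal to Rf 0.95, underneath the citrate. Your strips are iTLC-SG, on which free gallium remains around 0.1 and product reaches 0.9. Without an overlap, another solvent has nothing to uncover.

Take the simple route. Labs' results with these systems vary, so confirm the positions with the ordinary eluate and product strips at setup. Then split each scan at about 0.5 and divide corrected product counts by the total, running the usual acid-citrate-dextrose strip alongside for colloid.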